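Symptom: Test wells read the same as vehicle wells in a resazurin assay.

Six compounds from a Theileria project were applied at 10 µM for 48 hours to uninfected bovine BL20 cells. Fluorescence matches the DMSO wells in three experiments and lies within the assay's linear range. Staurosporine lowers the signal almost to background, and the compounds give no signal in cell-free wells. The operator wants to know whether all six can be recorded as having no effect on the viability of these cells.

Assessment: The assay is working, and the ordinary reading applies.

A flat viability result misleads when it comes from Theileria-transformed cells and is used to declare a compound inactive against the parasite. Those cells can keep multiplying for days after losing about as much parasite as buparvaquone would remove, so that conclusion requires a count of parasite nuclei. These BL20 cells are uninfected, however, and the question concerns the cells themselves. Resazurin is suitable, and parasite staining would add nothing.

Action: Process the plates as usual.

1. Subtract the medium-only blank from each reading.
2. Calculate percent viability as 100 × (corrected test signal / corrected DMSO signal).
3. Give the mean and standard deviation across the three experiments.
4. Record each compound as having "no detectable effect on BL20 viability at 10 µM over 48 hours."

The staurosporine response shows that the assay detects cell loss, and the cell-free wells show that the compounds are not generating the signal. No repeat is needed unless the project moves to higher doses or longer exposures.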